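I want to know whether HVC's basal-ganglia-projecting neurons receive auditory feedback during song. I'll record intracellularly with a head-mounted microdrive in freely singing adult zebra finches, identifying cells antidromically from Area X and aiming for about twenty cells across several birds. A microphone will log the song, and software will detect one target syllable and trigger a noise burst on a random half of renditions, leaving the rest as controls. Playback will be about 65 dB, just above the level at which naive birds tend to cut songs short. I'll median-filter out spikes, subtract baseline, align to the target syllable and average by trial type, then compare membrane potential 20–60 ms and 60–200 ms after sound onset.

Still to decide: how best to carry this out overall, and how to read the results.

I picture the bird partway through a motif when the noise arrives. It is loud enough to make a naive bird stop, so on some renditions he will probably break off or hesitate. His Area X-projecting cell, which was receiving precisely timed song-related input, then loses or shifts that input. I would be comparing a singing cell with one that has stopped, and the difference could be several millivolts, easily exceeding a subtle auditory response. Randomization cannot remove this because the noise causes the interruption, and median filtering leaves it intact.

The 60–200 ms window is most exposed. The 20–60 ms window is safer, but HVC activity leads vocal output by tens of milliseconds, so I cannot assume it is clean. Once he stops, the cell may also regain auditory responsiveness that was suppressed during singing.

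I could habituate him, although prolonged noise targeting can itself alter song. I would therefore use brief pre-exposure, keep the triggering random, and adjust the level until motifs continue with normal timing. Headroom over his own loud song matters too, so I would check that the burst appreciably changes the sound at his head.

For the main comparison, I would keep only renditions that continue well beyond the analysis window, applying identical criteria to both trial types and checking syllable and gap durations. I would analyse interruptions separately, aligned to song offset alongside spontaneous stops. Playback during sleep could confirm that these cells can show auditory responses.

I would read a short-latency difference, locked to the noise and preceding any timing change in intact motifs, as evidence of feedback. A difference confined to interrupted songs would most likely be motor. Given auditory gating in HVC, I expect little or no difference in intact motifs, which would argue against rapid feedback of this kind, down to the voltage change my recordings could detect.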